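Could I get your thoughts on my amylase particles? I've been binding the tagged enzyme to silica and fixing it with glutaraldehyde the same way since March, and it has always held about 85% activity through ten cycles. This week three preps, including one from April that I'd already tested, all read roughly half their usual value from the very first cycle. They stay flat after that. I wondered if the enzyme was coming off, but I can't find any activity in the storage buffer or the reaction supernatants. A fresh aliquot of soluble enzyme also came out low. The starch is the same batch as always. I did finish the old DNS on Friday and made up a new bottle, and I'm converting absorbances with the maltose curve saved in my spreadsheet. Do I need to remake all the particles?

No, keep the particles. The likeliest cause is the new DNS being read against the old maltose curve. Three preps, including one you had already tested, and fresh soluble enzyme all fell together, which points to the assay. Flat cycling and inactive supernatants also suggest that the enzyme is staying put. Colour yield varies between DNS batches, so each bottle needs its own calibration.

Run fresh maltose standards, about 0.2 to 2 mg/mL plus a reagent blank, with your usual volumes and heating time. Include a soluble enzyme reaction and one from the April prep. If the slope is about half the saved one and the activities return to normal on the new curve, you have your answer. You can then recalculate this week's results from the raw absorbances, provided they fall within the linear range and were developed the same way.

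A twofold change is large enough to suggest a slip in making the reagent, so I would check the weighings too. The common recipe is 1 g DNS, 30 g potassium sodium tartrate tetrahydrate and 20 mL of 2 M NaOH, made up to 100 mL. Too little alkali or undissolved DNS will weaken the colour, as can omitting the phenol or sulfite if your version uses them. If you find an error or the curve is poor, remake it, dissolving with gentle warming, and store it in an amber bottle.

If fresh DNS still gives weak standards, check that the bath is really boiling and the reader is at 540 nm. If the standards instead match the old curve, look at what the enzyme reactions share: buffer pH, any calcium or chloride you normally add, incubation temperature and that day's starch solution. Remake the solutions and check the temperature with a separate thermometer.

From now on, put a couple of maltose standards in every run and compare each new bottle with the old before it runs out.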